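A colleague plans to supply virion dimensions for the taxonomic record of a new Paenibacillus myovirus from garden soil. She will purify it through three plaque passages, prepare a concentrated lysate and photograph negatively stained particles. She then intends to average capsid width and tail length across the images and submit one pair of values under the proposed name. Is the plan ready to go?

The plan needs a sequence assembly from the imaged lysate. Three passages do not always yield one phage: a soil myovirus stock on a field isolate identified as Paenibacillus larvae can retain two unrelated ones. Averaging such particles could describe a virion that does not exist.

She should assemble all reads de novo, aiming beyond 100-fold coverage, and inspect every well-covered contig and any suspect region for another genome or mixed bases.

Before averaging, she should measure capsids and tails on at least three intact particles of each apparent type and look for size groups. Tails may differ plainly even when capsids look alike. They cannot settle the matter alone, because almost identical phages can differ by about 30% in measured tail length.

If two genomes emerge, she can compare the ratio of their tape measure gene lengths with the ratio of tail lengths. Agreement provisionally pairs the longer gene with the longer tail.

I recommend submitting named dimensions only from a stock showing one genome without mixed bases, remeasuring after separation if necessary.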